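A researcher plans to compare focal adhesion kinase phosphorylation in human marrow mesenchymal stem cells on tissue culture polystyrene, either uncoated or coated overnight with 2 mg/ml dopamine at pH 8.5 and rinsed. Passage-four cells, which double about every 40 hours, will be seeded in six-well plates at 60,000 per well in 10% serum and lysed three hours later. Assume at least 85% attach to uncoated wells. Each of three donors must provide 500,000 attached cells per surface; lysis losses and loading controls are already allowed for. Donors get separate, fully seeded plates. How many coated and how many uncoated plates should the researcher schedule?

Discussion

Start with the uncoated surface, for which attachment is given. Each well receives 60,000 cells and retains at least 85%, or 51,000. Reaching 500,000 takes ten wells, which rounds up to two fully seeded six-well plates per donor. Those twelve wells provide at least 612,000 attached cells.

Next consider whether the number changes before lysis. With a 40-hour doubling time, three hours would add only about 5% even under steady growth, and freshly plated cells usually lag, so no growth should be credited. Crowding will not limit attachment either, since 60,000 cells on roughly 9.6 square centimeters is about 6,300 per square centimeter, leaving room to spread.

The 85% figure does not automatically apply to the coated wells, so check how much margin they have. Two plates receive 720,000 cells and meet the target if about 70% attach. Dopamine at pH 8.5 forms a polydopamine film that binds serum proteins, including adhesive ones, and generally supports mesenchymal cell attachment at least as well as ordinary culture plastic. In 10% serum, three hours should be sufficient, and there is no good reason to expect a fall below that threshold.

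The remaining question is whether the coating harms cells during the incubation. Free dopamine can oxidize and generate peroxide, but rinsing removes most unreacted material, and the remaining thin film is usually well tolerated. A short exposure in serum is unlikely to cause substantial detachment. The film may alter spreading and focal adhesion kinase phosphorylation, but that is the effect being measured. Lysis losses and loading controls are already included, so they justify no further plates.

The researcher should schedule six coated and six uncoated plates, twelve in total, with two of each for every donor. This requires 1.44 million cells per donor at seeding. The uncoated count follows directly from the stated assumption, and the coated count is very likely to be sufficient.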